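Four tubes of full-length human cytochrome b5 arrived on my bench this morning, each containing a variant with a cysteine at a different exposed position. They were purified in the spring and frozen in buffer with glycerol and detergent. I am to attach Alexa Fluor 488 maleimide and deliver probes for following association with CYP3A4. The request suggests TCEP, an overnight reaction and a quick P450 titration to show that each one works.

A rushed job could pass off lysine-labeled b5 as four site-specific probes. Any of these variants may now be a disulfide dimer, and b5 dimers can survive TCEP. With the thiol tied up, dye would accumulate on amines overnight, and my titration could still look convincing.

So I will begin with small aliquots of all four, with and without 10 mM DTT for 30 minutes at room temperature, on nonreducing SDS-PAGE. Nothing gets dye until I have conditions that remove its double-mass band. TCEP would have to earn its place on the same gel.

Next I will reduce each batch, desalt away the DTT so it cannot quench the maleimide, and label straight away with five equivalents for two hours at room temperature and pH 7.4. Cysteine-free b5 will go alongside and should stay nearly dark. Weak incorporation will send me back to the reduction and desalting steps.

Before handing anything over, I want roughly one dye per protein after heme correction, and tryptic peptide fragmentation spectra showing attachment only at the engineered residue.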